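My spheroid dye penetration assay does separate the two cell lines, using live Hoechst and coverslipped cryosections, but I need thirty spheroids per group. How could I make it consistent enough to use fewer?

Section position is probably your biggest source of scatter, because off-center cuts exaggerate penetration. Collect serial sections and measure only the widest. Image them dry, without a coverslip, since buffer or mounting medium can spread Hoechst to nuclei it never reached in life. To see whether this matters in your spheroids, image a few sections before and after mounting.

Next, match diameters to within about 10% by seeding equal numbers in round-bottom, low-attachment wells. Stain each group together with identical timing, rinse briefly in cold PBS and freeze immediately, with both lines in one block.

Measure intensity inward around the whole perimeter and report the depth where it falls to half the rim value, which cancels brightness differences.

Try ten per line and recalculate your sample size. Halving the standard deviation cuts the number needed roughly fourfold, though you still need three independent cultures.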